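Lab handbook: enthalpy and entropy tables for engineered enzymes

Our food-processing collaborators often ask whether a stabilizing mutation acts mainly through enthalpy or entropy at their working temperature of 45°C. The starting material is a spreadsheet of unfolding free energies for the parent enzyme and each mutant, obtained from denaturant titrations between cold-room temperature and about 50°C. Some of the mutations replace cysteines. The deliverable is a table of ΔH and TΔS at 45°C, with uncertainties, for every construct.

Check each construct's coldest free energies against its warmer ones, and build the table only from the range that follows the stability curve. Both requested quantities depend on ΔCp. If apparent ΔG flattens in the cold, ΔCp comes out low, and the error can masquerade as a trade between enthalpy and entropy.

1. Collect replicates at five or more temperatures per construct, plus any colder ones to be tested. Three temperatures fit exactly even when the model is wrong. Never let a mutant vouch for its parent: E. coli RNase H flattens below 15°C despite reductant, whereas its cysteine-free form does not.

2. Leave cold samples at least overnight, because they equilibrate slowly. Where heat causes aggregation, incubate more briefly and confirm that midpoints vary by no more than about 0.1 M with incubation time.

3. Withhold the coldest data and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin. Here Ts marks peak stability and ΔHs is the corresponding enthalpy. Withholding stops suspect points from pulling the curve toward themselves.

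4. Remove and document any cold range that consistently misses the prediction by more than replicate and prediction errors. A plateau shows as ΔCp growing, then steadying, as the cutoff moves up. Restore points that agree, since they pin down curvature. Decide afresh for each enzyme, because the effect is well documented in just one protein, and its threshold, direction and cause may differ elsewhere.

5. Use Tm as a zero of ΔG only when heating is reversible, for example with 80% or better CD recovery. An irreversible midpoint is not an equilibrium value.

6. Calculate ΔH = ΔHs + ΔCp(T − Ts) and TΔS = TΔCp ln(T/Ts) at 318.15 K.

7. Bootstrap within temperatures, carrying each refit through step 6. Resampling is blind to model bias, so examine residuals and flag any conclusion that changes with the cutoff.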